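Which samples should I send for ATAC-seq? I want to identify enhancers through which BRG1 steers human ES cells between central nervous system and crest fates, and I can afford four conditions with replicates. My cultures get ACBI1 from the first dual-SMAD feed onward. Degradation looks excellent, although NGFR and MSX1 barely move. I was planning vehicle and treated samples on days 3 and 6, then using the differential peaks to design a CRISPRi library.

Get the fate shift working before you pay for sequencing. Your cells receive the neural cue before BRG1 activity has gone, so they may make the early choice normally. You could find plenty of differential peaks and still build a library that misses the relevant enhancers.

Begin 0.5 µM ACBI1 a full day ahead, in pluripotency medium, and maintain it through induction. Check on day 0 that BRG1 is depleted and OCT4 and NANOG remain. Compare this with DMSO and with starts on days 0 to 3. Separately, withdraw compound from pretreated wells on days 0 to 3 and confirm recovery.

Score NGFR-positive, SOX2/PAX6 double-negative cells, plus PAX3 and MSX1 RNA, on days 6 and 9. Crest may need dosing until about day 2, while dorsal transcripts need less, but those timings have a narrow basis and your pilot should decide.

Then sequence vehicle and pretreated cells at induction and near the end of your window. Validate candidates with SMARCA4 knockdown, since SMARCA2 and PBRM1 are degraded too.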